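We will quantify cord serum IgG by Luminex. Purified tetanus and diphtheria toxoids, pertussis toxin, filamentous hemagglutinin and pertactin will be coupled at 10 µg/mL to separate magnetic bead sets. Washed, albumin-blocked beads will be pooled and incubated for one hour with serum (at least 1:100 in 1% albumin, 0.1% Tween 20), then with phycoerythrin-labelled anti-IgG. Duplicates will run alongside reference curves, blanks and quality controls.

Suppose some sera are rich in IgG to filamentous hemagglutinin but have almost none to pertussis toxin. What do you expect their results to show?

The reader identifies each bead by its internal dyes and measures the phycoerythrin attached to it. A false pertussis toxin result therefore requires IgG to bind the toxin beads themselves, since bright neighbouring beads are read separately.

Cross-reaction could cause that, but filamentous hemagglutinin and pertussis toxin are structurally unrelated, and covalent coupling followed by washing leaves little antigen to move between sets. Competition is similarly unlikely because the sets capture different antibodies, with the detection reagent in excess.

Both antigens come from Bordetella pertussis, so hemagglutinin contaminating the toxin preparation could also supply a signal. With purified antigen, traces should add little, although they might be noticeable near the detection limit. An unexpected toxin signal that tracked the hemagglutinin result could be checked by inhibition with soluble hemagglutinin.

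With no anti-toxin antibody at all, the remaining signal would be nonspecific IgG binding, which dilution, albumin and Tween should keep low.

These sera should therefore show high IgG to filamentous hemagglutinin and pertussis toxin IgG near or below the lower quantification limit. The strongest hemagglutinin samples may need further dilution, while the pertactin, tetanus and diphtheria results should reflect their own maternally transferred antibodies.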